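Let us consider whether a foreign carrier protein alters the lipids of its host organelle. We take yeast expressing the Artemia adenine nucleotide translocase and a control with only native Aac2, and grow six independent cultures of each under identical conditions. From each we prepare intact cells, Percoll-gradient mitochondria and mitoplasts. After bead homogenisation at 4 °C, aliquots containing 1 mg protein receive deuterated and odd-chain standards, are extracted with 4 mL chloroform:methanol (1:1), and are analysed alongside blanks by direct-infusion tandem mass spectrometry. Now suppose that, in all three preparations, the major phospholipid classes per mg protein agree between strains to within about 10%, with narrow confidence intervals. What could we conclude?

Your comparison relies on recovery and instrument response being alike in the two strains. A single chloroform:methanol extraction can under-recover acidic lipids, and added standards do not perfectly mimic membrane-bound lipids or every acyl species. However, you are extracting the same amount of protein from nearly identical material, so these errors should largely cancel. To conceal a real change, they would have to be strain-specific and almost exactly opposite to it, which is unlikely.

The protein denominator could also differ, because the carrier is abundant and mitochondrial purity may vary. Yet even a shift of a few percent in total mitochondrial protein would move the ratios by only a few percent. Contaminating membranes could dilute an inner-membrane change, but Percoll purification and mitoplast preparation progressively reduce that dilution. Agreement in those fractions is therefore much more informative than agreement in whole cells alone.

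You could conclude that, under these growth conditions, expressing the Artemia translocase does not change the abundance of the major phospholipid classes by more than about 10%, within your confidence limits, in cells, mitochondria or mitoplasts. That is a sound negative result for bulk composition, provided the carrier is present in the mitochondria as intended. It does not extend to acyl-chain remodelling, minor lipids or the few lipids bound directly to the carrier, all of which could change while class totals remain steady.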